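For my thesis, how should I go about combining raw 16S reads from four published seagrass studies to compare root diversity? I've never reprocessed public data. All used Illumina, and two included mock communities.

Reprocess everything from raw reads, then compare effects within studies, since extraction and primer differences can outweigh biology.

1. Download the FASTQs from ENA or with SRA Toolkit. Record primers, run, seagrass species and whether roots were washed or surface sterilised.
2. Remove primers with cutadapt in QIIME 2, starting with one mock-containing study to learn the workflow.
3. Denoise each run separately with DADA2, allowing two expected errors per read and keeping at least 20 bases of overlap.
4. Check that the mocks return roughly their expected sequences with few extras. If not, check quality filtering, chimeras and contamination before proceeding. Don't raise an abundance cutoff just to make the mocks match, since that can remove real, rare root taxa. The mocks validate only their own runs.
5. If the studies share a region, trim to identical boundaries and merge the sequence variant tables. Otherwise, calculate diversity separately and compare composition at genus level.
6. Classify against one SILVA release and remove chloroplasts and mitochondria, which can dominate roots.
7. Rarefy to a common depth, often 5,000 to 10,000 reads, and calculate Shannon diversity and Bray-Curtis distances. Include study in your models and restrict permutations within it.

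Check the metadata before downloading anything. If each seagrass species comes from a different study, you cannot separate species from method, and comparing roots against each study's own sediment samples is a stronger design.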